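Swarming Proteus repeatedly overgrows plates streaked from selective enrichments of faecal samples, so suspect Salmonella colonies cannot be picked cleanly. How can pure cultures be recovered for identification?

Restreak from the enrichment or a suspect colony onto well-dried XLT4, which strongly suppresses Proteus, and incubate at 37°C for 24 to 48 hours. Pair it with a Salmonella chromogenic agar or brilliant green agar with 20 mg/L novobiocin to catch H2S-negative strains. Diluting the broth 1:100 helps separate colonies.

If Proteus still dominates, spot 0.1 mL of pre-enrichment onto MSRV, incubate upright at 41.5°C for 24 to 48 hours, and subculture from the edge of the migration zone. Keep a parallel Rappaport-Vassiliadis broth, since MSRV misses nonmotile strains.

Purify picks on CLED or MacConkey without salt, because suppressed Proteus can survive and swarm again on blood agar. Confirm by MALDI-TOF or biochemistry plus polyvalent antisera. Salmonella is urease negative, but restreak a promising urease-positive pick before discarding it, as it may be mixed.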